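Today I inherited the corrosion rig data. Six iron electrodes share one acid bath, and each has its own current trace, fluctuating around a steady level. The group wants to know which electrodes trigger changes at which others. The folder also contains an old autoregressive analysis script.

Electrode kinetics can be nonlinear, which worries me. Just a few such interactions could make that script draw arrows all over the array, and phase-scrambled controls would let them through.

I'll also run partial mutual information on mixed embedding (PMIME), collecting each electrode's most informative lagged predictors until nothing significant remains. If the script's graph is far fuller and contradicts it, I can't salvage even the innocent-looking edges. But if electrodes interact only at particular frequencies, PMIME could be wrong too. Others' results conflict, so I'll test both on synthetic traces with connections I choose.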